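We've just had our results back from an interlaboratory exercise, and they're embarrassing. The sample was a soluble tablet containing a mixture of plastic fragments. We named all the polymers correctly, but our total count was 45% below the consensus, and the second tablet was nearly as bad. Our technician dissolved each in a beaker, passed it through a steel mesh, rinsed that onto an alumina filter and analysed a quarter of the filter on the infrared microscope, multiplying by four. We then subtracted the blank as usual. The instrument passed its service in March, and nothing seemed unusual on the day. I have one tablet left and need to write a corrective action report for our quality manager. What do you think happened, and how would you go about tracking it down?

My best bet is that particles were lost at the mesh step, with the quarter-filter count as the next suspect. Two similarly low results suggest a systematic bias, and correct identifications make an instrument fault unlikely. Keep the last tablet until you have tested a fix.

I would work through these, starting with the checks that use existing material:

1. Compare your results with the organiser's by size and polymer, and confirm that you used the same lower size limit. Missing small particles suggests the mesh or detection limit, while missing polyethylene and polypropylene suggests floating fragments left on the glass.

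2. Recheck the blank subtraction. A blank that was unusually high or scaled wrongly would lower both results.

3. Scan the whole of both filters, if you kept them. Particles often collect at the rim or centre, so one quarter can mislead. If the full counts approach consensus, the fix is to stop subsampling.

4. Overlay the identifications on the visual images. Unmatched fragments or touching ones counted as one point to the analysis settings. If the count came from a fast map, weak edge spectra may have let small fragments drop out. This doesn't affect every setup, so check by taking longer spectra from the centres of unmatched fragments. Alumina absorbs strongly below about 1250 cm⁻¹, so exclude that region from matching.

5. Run three spikes of 50 to 100 counted fragments of similar size through the unchanged method. Collect the liquid passing the mesh, and a second rinse of the beaker, mesh and funnel, on separate filters. This shows where the losses occur.

If transfer is the problem, filter directly onto the alumina, rinsing the glassware three times with filtered water and then 50% ethanol. If tablet residue clogs the filter, keep the mesh, but use one finer than the reporting limit and backwash it thoroughly. Once spikes meet a preset target, say 80% recovery, run the last tablet with a blank and count the whole filter.

In the report, give the evidence, cause (marked provisional until confirmed), correction and verification result. Include a review of earlier results from this method, and add routine recovery spikes, since blanks cannot reveal losses.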